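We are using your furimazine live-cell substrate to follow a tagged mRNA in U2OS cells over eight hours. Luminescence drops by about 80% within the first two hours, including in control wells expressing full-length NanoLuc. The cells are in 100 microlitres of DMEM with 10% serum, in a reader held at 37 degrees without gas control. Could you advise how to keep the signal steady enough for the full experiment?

The most likely cause is loss of substrate. Standard furimazine live-cell reagent is intended for measurements of up to about two hours, and it breaks down in warm medium containing serum. For eight hours, switch to a protected substrate that cellular esterases release gradually. I would try Endurazine first for stability, or Vivazine if you need more light and can accept some decline.

For the next run:

1. Add the substrate at 1x in fresh medium and equilibrate before starting your experiment, allowing about two hours for Endurazine or one for Vivazine. Expect a lower initial signal than with furimazine.
2. Control the pH. Bicarbonate-buffered DMEM becomes alkaline without CO2, which stresses the cells. Use CO2-independent medium or phenol red-free L-15, and reduce serum to 2 to 5% if your biology allows.
3. Keep the NanoLuc control modest, because very bright wells consume their substrate. Try 10-fold and 100-fold less plasmid, made up with carrier DNA.
4. Limit evaporation. Use the inner wells, fill the outer ones with PBS, and keep a lid or optical seal on. Prewarm everything and read every 10 to 15 minutes.

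To identify the main cause quickly, add fresh furimazine in a small volume to a few faded wells. A strong recovery indicates substrate loss. If recovery is poor, check the pH and cell attachment straight away. Purple medium, if yours contains phenol red, points to inadequate buffering.

Some drift will remain, so divide each well by its own baseline, then normalise to untreated wells of similar brightness at each time point. Include an untagged mRNA control to confirm that your signal stays above background throughout.

If the slow-release substrates are too dim, keep replicate plates in the CO2 incubator and add fresh furimazine to one at each time point, reading after the same short delay. This also lets you run the full experiment with the reagent you already have.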